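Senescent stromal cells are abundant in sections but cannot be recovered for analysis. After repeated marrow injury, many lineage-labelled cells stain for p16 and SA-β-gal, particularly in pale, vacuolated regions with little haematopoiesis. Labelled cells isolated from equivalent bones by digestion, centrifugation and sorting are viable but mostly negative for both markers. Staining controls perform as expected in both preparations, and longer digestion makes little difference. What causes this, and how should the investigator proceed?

The missing cells are most likely lineage-labelled adipocytes. Pale, vacuolated marrow with little haematopoiesis suggests fatty replacement, and adipocytes inherit the label from their stromal precursors. Their thin cytoplasm resembles stroma in sections, but during isolation they rupture or float and are discarded with the supernatant, however long the digestion.

The quickest test is to co-stain sections for perilipin-1, p16 and the lineage label, using confocal imaging to assign each nucleus. In the next preparation, also examine the floating layer, pellet and undigested residue.

- If the cells are adipocytes, digest gently, spin at about 100 to 200 g for three to five minutes, and collect the top layer with a wide-bore tip for imaging or qPCR. For profiling, use nuclei from snap-frozen marrow.
- If they are stromal cells attached to fat, digest the floating layer separately and pellet the released cells.
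- If they reach the pellet but disappear on sorting, widen the scatter and singlet gates and use a 100 to 130 µm nozzle, since senescent cells are large and fragile.

Should recovery remain poor, quantify in sections, reporting adipocytes and other stroma separately. Include F4/80 or CD68, because macrophages surrounding damaged adipocytes can express both markers, and confirm senescence with lamin B1 loss or DNA damage foci.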